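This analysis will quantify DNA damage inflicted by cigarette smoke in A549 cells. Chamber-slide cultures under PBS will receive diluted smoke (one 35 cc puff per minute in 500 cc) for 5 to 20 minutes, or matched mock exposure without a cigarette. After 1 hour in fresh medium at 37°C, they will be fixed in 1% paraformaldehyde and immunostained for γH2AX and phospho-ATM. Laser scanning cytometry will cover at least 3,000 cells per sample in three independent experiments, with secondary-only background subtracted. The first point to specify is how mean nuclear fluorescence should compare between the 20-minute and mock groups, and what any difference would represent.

I start with what reaches the cells. Smoke oxidants and reactive aldehydes dissolve in the PBS and damage DNA, and ATM activation and H2AX phosphorylation follow within minutes. An hour of recovery should let both signals develop, while the mock accounts for the PBS and handling.

Could apoptosis produce the same result? Apoptotic fragmentation gives very bright γH2AX, so even a modest fraction of dying cells could shift a mean. But fixation comes only 80 minutes after exposure begins, and A549 cells generally need several hours to reach that stage. I think it unlikely to contribute much. The cytometer images would also reveal it as a separate, intensely stained population with condensed nuclei, whereas I expect a broad shift among intact nuclei.

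I also wonder how literally to read the markers as double-strand breaks. Replication stress can raise γH2AX, and oxidation can activate ATM directly. That prevents converting fluorescence into a break count, but both markers rising together, especially in foci, would still point to DNA damage.

I expect mean nuclear γH2AX and phospho-ATM to be clearly higher after 20 minutes of smoke than after mock exposure, and generally higher than after the shorter exposures. The difference would represent the early response to smoke-induced DNA damage, probably including double-strand breaks, with little contribution from apoptosis. I would report smoke minus mock for each marker, since mock cells have real baseline phosphorylation, particularly γH2AX in S phase, that secondary-only subtraction does not remove.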